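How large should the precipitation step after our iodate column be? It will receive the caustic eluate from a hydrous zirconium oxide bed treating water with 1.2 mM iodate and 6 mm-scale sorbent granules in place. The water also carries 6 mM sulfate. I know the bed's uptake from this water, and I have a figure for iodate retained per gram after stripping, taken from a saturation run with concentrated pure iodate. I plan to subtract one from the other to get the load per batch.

Size it for release of essentially everything the bed takes up from your water. The retained amount you measured comes from strong, competitor-free loading and mostly disappears with dilute feed containing sulfate, which may compete for the irreversible sites too. It can rival your whole service uptake, so subtracting it could leave the precipitation step badly undersized.

Before ordering, load fresh sorbent with your water, strip with 0.1 M NaOH, and measure the iodate released per gram. Repeat with acid reconditioning, and multiply the later-cycle value by your bed mass.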